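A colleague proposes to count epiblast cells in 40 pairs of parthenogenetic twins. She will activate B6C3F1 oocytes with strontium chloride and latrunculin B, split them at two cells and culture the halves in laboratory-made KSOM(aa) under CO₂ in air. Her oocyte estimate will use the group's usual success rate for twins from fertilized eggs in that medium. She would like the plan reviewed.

Each usable pair arises only when two isolated parthenogenetic blastomeres both become blastocysts. In home-made KSOM(aa) they do so erratically, for unknown reasons, although split fertilized embryos and intact parthenotes grow well. Her estimate will therefore leave her far short.

She should begin with a commercial single-step human IVF medium and test it against hers on split parthenotes from a single activation, giving sisters the same medium and including intact controls. Unless hers performs as well, she should change, and calculate oocyte numbers from her own count of complete blastocyst pairs, with allowance for procedural losses.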